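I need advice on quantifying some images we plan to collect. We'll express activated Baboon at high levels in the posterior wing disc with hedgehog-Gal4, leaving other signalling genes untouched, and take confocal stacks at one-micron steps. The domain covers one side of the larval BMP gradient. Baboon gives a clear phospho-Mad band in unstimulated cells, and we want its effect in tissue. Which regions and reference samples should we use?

Any choice of reference makes an assumption about the signal already there, and yours comes from a pathway that shares parts with the protein you're adding. A baseline can shrink when something else starts drawing on its supplies. In DNA mismatch repair rebuilt from yeast proteins, the polymerase's background product almost vanishes once enough mismatch sensor is added, possibly because they compete for a sliding clamp. Subtracting a fixed background then misleads.

Your baseline comes from Thickveins, and the counterpart of the clamp is probably Punt, the type II receptor that Baboon also uses. With dSmad2 diverting Baboon from Mad, I'd expect the posterior pouch to dim, though you should confirm that for this driver. Counting pixels above normal would report no effect.

An overexpressed active receptor can inhibit its neighbour, so treat each measurement as surviving endogenous signal plus direct output. Map the domain with GFP and plot profiles across the pouch, scoring the posterior peak for loss and the far edge for gain. Compare matching positions in driver-only discs, and use anterior staining to confirm that the antibody worked. Thickveins knockdown will show what loss looks like. Then image Baboon with added Punt, and Punt alone. If Punt is being titrated, the pair should regain signal, perhaps beyond normal, although a boost to Baboon's own activity could look the same.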